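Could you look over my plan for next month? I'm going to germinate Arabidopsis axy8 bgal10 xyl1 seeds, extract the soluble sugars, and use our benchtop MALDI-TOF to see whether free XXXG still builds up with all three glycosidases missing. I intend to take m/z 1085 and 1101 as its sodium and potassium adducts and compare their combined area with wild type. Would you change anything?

Yes, identify 1101 before you count it. Extracts of this mutant's germinating seeds contain oxidized XXXG, whose sodium adduct (1101.333) is indistinguishable from potassiated XXXG (1101.312) on your instrument.

Send a 70% ethanol extract, made without glycanase, for size-exclusion LC with high-resolution negative-mode MS/MS. Request both 1061.341, which is unmodified XXXG, and 1077.336, which is the oxidized form. Have the latter fragmented, and look for 941, reached by losing 136 Da rather than the customary 120. Then drop the combined area and compare each form with wild type on its own.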